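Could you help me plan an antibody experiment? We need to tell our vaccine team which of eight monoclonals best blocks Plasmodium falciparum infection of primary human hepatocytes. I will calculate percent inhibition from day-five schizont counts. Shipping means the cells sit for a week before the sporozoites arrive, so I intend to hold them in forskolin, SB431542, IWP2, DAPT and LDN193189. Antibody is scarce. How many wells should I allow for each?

That depends on your control counts, so settle the medium before spending antibody. Counting noise alone is roughly one over the square root of the count, about 20% for 25 schizonts and 10% for 100. Your cocktail keeps hepatocytes differentiated but will probably lower those counts, despite containing three individually helpful compounds.

First, run an antibody-free pilot in serum-free Williams' E with B27. Include that medium alone, with 10 µM SB431542, with 5 µM DAPT, and with your cocktail. The third helpful compound, IWP2, enlarges schizonts without reliably increasing their number.

Begin the day after plating, refresh daily, and restore the additives after the three-hour inoculation. Use one donor and one sporozoite batch per run, and count host nuclei alongside parasites.

Pick by schizont counts over at least three runs. Retain a mixture only if it outdoes both plain medium and its best ingredient, since benefits can disappear on mixing. Evidence against the cocktail comes chiefly from one strain, so this also checks yours.

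Then calculate replicates from the winning medium's mean count and well-to-well spread.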